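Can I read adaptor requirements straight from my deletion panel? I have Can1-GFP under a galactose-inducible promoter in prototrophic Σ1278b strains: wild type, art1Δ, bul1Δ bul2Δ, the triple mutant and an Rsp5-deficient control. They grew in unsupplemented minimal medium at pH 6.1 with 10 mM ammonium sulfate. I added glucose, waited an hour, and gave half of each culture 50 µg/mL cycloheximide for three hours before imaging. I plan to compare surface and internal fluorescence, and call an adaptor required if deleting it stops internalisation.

**Best answer:** Yes, that reading is sound for your cultures. The comparison misleads when cells are grown on proline, because cycloheximide then internalises Can1 even without Art1, Bul1 and Bul2. Yours grew with ammonium as their only nitrogen source, so that problem does not arise, and there was no arginine, lysine or histidine to bring Art1 into play.

Go ahead with the images you have. Draw two concentric ellipses on each cell, one just outside the plasma membrane and one just inside it. Divide the mean intensity of the ring by that of the interior, then compare treated and untreated cells within each strain. Endocytosis lowers the ratio, and losing a required adaptor prevents the fall.

You should expect wild type and art1Δ to respond similarly, while bul1Δ bul2Δ, the triple mutant and the Rsp5-deficient control keep Can1 at the surface. If so, report that cycloheximide-induced endocytosis requires Bul1/2 on ammonium. Avoid attributing vacuolar delivery wholly to TORC1, since the drug may also inhibit recycling.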